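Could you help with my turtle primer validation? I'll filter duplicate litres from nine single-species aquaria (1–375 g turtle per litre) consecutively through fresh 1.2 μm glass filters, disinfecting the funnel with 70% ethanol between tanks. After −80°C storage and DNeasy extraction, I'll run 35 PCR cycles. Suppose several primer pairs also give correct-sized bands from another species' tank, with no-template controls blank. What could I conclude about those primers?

A band from the wrong tank could mean that the primers amplify another species, or that their true target got into the sample. The shared funnel matters here. Ethanol disinfection comes from work with living microbes, where a contaminant stops counting once it is dead. Environmental DNA lacks that property, since it only needs to remain amplifiable. Seventy percent ethanol does not destroy DNA, and is used to wash DNA pellets precisely because it leaves them intact and undissolved. Cells and DNA on the funnel can therefore wash onto the next fresh filter.

The likely amount is sufficient. Tanks holding up to 375 g of turtle per litre should be extremely rich in mitochondrial DNA. As a rough illustration, residue equivalent to 0.1 mL of water containing ten million copies per litre would transfer a thousand copies. That could leave tens per reaction, within reach of 35 cycles, and a fragment of shed skin could carry much more. Blank no-template controls only clear the PCR reagents and setup, because they never touch the funnel.

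True cross-amplification remains possible among related turtles, but band size cannot distinguish it, as both routes give essentially the same length. With several primer pairs affected, shared carryover is the likelier explanation, especially if each pair's target tank was filtered before the unexpectedly positive one.

These bands therefore would not show that the primers lack specificity, and the primers should be neither discarded nor considered validated. Sequencing the products should settle it: the primers' intended species indicates contamination, whereas the tank's resident indicates cross-amplification. Each pair should also be tested on tissue or blood DNA from the other species. Filtration should be repeated with disposable funnels, or equipment soaked in 10% household bleach and thoroughly rinsed, with a clean-water filtration blank between tanks carried through extraction and PCR.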